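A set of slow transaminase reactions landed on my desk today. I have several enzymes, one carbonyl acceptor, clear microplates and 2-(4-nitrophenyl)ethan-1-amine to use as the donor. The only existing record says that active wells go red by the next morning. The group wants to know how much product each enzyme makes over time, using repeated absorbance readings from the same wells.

These readings arise when deaminated donor reacts with leftover donor and precipitates. Resuspending that solid would give me an opaque mixture and only rough numbers. I will therefore apply clear adhesive PCR film and shake the plate upside down, letting a transparent red layer grow on the adhesive. Each time, I will turn it upright, read at 440 nm through the attached film, and invert it again. I must never swap the seal, because my signal would go with it. Identically handled, fully reacted 0.1–1.0 mM pyruvate standards will give concentrations within that range.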